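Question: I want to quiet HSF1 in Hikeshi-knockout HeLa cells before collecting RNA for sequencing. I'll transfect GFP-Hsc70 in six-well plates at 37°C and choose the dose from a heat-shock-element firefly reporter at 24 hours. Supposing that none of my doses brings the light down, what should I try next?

Best answer: You're varying the amount of a protein that has to change compartments to work. When delivery is limiting, every dose can look ineffective. Immunologists see this with CALHM6, a channel that can be abundant yet silent, probably because it waits inside macrophages until activation sends it to the surface.

Without Hikeshi, your Hsc70 largely misses the nucleus and HSF1, so you could abandon a perfectly good repressor. Expect the light to rise, in fact. The stranded chaperone may be protecting luciferase, one of its cytoplasmic clients.

More plasmid won't replace the missing importer. Add a classical nuclear localization signal to Hsc70, check for green nuclei and repeat the titration. Before sequencing, use qPCR to make sure that HSPA1A, DNAJB1 and HSPH1 have fallen along with the reporter.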